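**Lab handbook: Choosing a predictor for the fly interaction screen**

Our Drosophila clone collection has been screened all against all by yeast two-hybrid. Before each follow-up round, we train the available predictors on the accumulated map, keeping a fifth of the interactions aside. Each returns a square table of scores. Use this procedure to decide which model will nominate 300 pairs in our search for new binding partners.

1. Calculate S/N and E/[N(N−1)/2], for N proteins, S self-interactions and E other interactions. The first is usually far larger, and their ratio estimates the reward for merely guessing homodimers.
2. Count self-pairs in each model's top 300 and among its hits. A list full of them can pass both cross-validation and retesting while supplying almost no partners.
3. **Remove self-pairs and training pairs from all candidates, and self-interactions from the held-out positives. Take a new top 300.** Recompute precision and precision-recall area, and choose on these, because they measure partner finding. Expect little change in precision if every list held few self-pairs.
4. Judge homodimer prediction separately, against random self-pairs and self-pairs ranked by training degree, because self-interactors tend to have many partners.
5. Compare the remaining predictions with a ranking by the product of the two proteins' degrees, and stratify by degree, since hubs can also flatter a model.
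6. Test the reranked list beside positive and random reference pairs for calibration. Report positives/(positives + negatives) by pair type, listing failed tests and autoactivators separately.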